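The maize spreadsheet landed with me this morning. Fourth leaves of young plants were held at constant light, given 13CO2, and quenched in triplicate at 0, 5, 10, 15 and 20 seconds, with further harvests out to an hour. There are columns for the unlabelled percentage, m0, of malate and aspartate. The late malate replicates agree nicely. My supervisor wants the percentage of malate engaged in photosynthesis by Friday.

Tidy late replicates can't tell me what got labelled. Slow, non-photosynthetic malate may be included, making that plateau an upper limit. I need the malate left unlabelled once the fast pool has filled, and aspartate should track that filling because it shares the precursor and is almost wholly active.

So I'll fit malate m0 = a + b × aspartate m0, keeping replicates separate and stopping at 20 seconds. My answer is 100 − a. Support for this is uneven, so I'll also calculate the plateau value and see whether the gap matters here.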